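Dear student,

A hasty reader of molecular energy models would choose the one with smaller test errors. Yet setting the energy of lone atoms from the training average, which slightly improves those errors, declares loose atoms as stable as the molecule. The fitted interactions compensate, and unexplored barriers can become drops, probably because no deep binding well was learned.

A model can thus agree with its data while its adjustable parts conceal a badly chosen constant. That brings me to your plan.

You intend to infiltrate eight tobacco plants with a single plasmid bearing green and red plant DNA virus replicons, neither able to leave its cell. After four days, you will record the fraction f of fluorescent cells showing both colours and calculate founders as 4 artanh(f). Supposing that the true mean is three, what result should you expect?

Your conversion also contains a number you never measure, and any fault in such a number passes to the one you solve for. Your lone-atom energy is the 50:50 colour split, and your fitted interaction is founder number. If green supplies a fifth of founders, about 43% of cells will be double instead of 64%. You would report roughly 1.8, a falsely tight bottleneck.

Such skews do occur with these linked replicons, for unknown reasons, despite equal delivery. The chemists can calculate a better constant, but your share varies between repeats, and f alone cannot separate it from founder number. Please tally green-only (G), red-only (R) and double (B) cells each time. The green mean is ln(1 + B/R), and the red mean is ln(1 + B/G). Add them for your answer, and report green's proportion beside it.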